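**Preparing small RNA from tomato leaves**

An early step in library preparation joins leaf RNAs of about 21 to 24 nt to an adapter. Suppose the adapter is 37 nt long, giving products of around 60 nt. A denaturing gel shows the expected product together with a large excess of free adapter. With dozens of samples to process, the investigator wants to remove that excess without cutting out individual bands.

SPRI beads can distinguish these lengths when PEG is fixed at 7.5% and isopropanol is adjusted. Simply adding abundant alcohol to maximize yield defeats the purpose, because at 51% most adapter binds too.

Single-stranded DNA provides the starting guide. A strand near 60 nt is half recovered at about 39% isopropanol, while a 37-mer requires about 48%. At 41%, most of the longer strand binds and roughly nine-tenths of the shorter remains in solution.

For a sample of volume X and a target of Q percent, calculate the final volume V = X/(0.625 − Q/100). Add 0.375V of beads suspended in 20% PEG and 2.5 M NaCl, followed by QV/100 of pure isopropanol. At 41%, a 25 µl sample takes 43.6 µl and 47.7 µl. Collect the beads, wash and elute.

RNA, modified adapters and ligation buffers containing PEG all require recalibration. Measure each species alone by fluorometry at 38%, 41% and 44%, then examine the mixture by electrophoresis. Choose the lower end for purity or the upper end for yield.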